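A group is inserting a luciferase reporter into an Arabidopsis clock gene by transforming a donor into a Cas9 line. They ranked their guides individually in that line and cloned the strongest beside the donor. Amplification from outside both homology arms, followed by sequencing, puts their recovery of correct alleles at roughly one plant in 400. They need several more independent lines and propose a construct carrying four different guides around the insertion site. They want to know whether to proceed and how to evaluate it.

A plant can carry one correct junction without carrying a correct insertion, so the rate of complete alleles is what tells you whether a construct needs improving.

Question 1. Is there a reason to reject the four-guide proposal?

Answer. No. Extra cassettes are a concern when one guide already gives a few percent precise knock-ins. They may then add no cutting and reduce precise yield severalfold without reducing junction positives. This group's best guide gives only about 0.25%, measured across the whole allele. There is no efficient baseline to protect, and poor targeting is the circumstance in which more cassettes can help. They should proceed.

Question 2. What should they build and measure?

Answer. The usual first step, ranking guides by indels in about twenty transformants each in the working Cas9 line, is already covered. They can assemble the four cassettes, and using the same U6 promoter for each appears acceptable. They should transform the original construct at the same time. The second-ranked guide alone is also worth including, because the best cutter does not always give the most insertions.

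For each construct they should record indel frequency, junction positives and precise events separately, keeping their present definition of a correct allele. Fisher's exact test on precise and non-precise plants compares each new construct with the original, while the indel data show whether cutting rose.

Question 3. How many plants do they need, and how sure is an improvement?

Answer. About 3/p transformants give a 95% chance of at least one event at precise rate p. At 0.0025 that is 1,200 plants, and if the rate rose to 1% it would be 300. Several lines will require more. A gain is not assured, because the evidence covers few loci and varies among laboratories. They should confirm it against their parallel control before shrinking the screen.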